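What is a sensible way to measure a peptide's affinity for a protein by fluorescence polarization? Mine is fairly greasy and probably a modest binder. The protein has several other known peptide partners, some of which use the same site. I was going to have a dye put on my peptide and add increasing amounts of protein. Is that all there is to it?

It is, provided the conjugate is soluble and binds tightly. However, weak tracers remain largely free unless you add much more protein, and experience at the bench is that a dye can make a soluble peptide insoluble.

If yours makes a poor tracer, put the dye on one of those other partners. Pick one that shares the site, preferably binds more tightly, and stays dissolved when labeled. Titrate protein into it to find its dissociation constant. Then hold the protein at the level giving half-maximal binding and titrate in your own peptide, unlabeled. As yours takes over the site, released tracer tumbles faster and polarization drops.

This works for the kinetochore peptides Mif2 and Ame1 on Mtw1-Nnf1, though it has not been compared with trying another dye or linker. Validate your own pair by requiring a sigmoidal drop with your peptide and none with a nonbinder. Once it passes, fit a competition model for an approximate affinity and use your unlabeled peptide as the positive control from then on.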